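**Study guide: controls that act**

A hasty reader, seeing no difference between mice with and without the gene-deleting enzyme Cre, would call the gene unimportant. Yet in one Atf4 line, the DNA inserted to permit deletion already disrupts the gene. The controls lack the protein too, as comparison with true wild types reveals.

Similarly, CLR03 serves as the inactive counterpart of the inhibitor CLR01. For unknown reasons, it harms serum-starved fibroblasts at doses where CLR01 does not. Its wells lose signal, so real inhibition looks weak beside them.

Both controls produce part of the outcome being sought.

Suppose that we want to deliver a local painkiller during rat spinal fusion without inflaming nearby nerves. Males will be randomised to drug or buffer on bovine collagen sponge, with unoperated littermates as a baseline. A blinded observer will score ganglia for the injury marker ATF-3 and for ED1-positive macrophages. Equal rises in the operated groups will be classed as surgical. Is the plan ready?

Again, the comparator contains an intervention whose effects will cancel unseen.

| Part | Mice | Fibroblasts | Fusion |
|---|---|---|---|
| Assumed harmless | Inserted DNA | CLR03 | Sponge with buffer |
| Own effect | Protein loss | Toxicity | Macrophage recruitment |
| Revealing reference | Wild type | Vehicle | Surgery alone |

The plan would overstate surgical inflammation and could wrongly pass the implant as inert. Buffer-soaked collagen can recruit macrophages to ganglia and nerves that it probably does not contact. High ATF-3 does not clear it, since the operation alone gives similar ATF-3 with less accumulation.

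Unlike a faulty mouse line, this control should be kept, because it isolates what the drug adds. Add a group with identical surgical exposure and no sponge. Score ATF-3 at day 1, and ED1-positive cells per area in ganglion and nerve at day 7. Subtract baseline from surgery alone, surgery alone from buffer sponge, and buffer sponge from drug sponge, and report all three differences.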